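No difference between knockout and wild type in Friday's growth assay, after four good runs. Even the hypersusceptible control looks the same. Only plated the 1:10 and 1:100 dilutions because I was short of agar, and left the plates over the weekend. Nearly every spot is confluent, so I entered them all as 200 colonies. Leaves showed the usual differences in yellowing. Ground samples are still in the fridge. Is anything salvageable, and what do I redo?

Your plates were almost certainly saturated, so Friday's result doesn't contradict the four good runs. Entering 200 for every spot made the genotypes identical, including the control. Change those entries to "too numerous to count" and leave them out of the analysis.

Replate the ground samples today. Vortex well, make tenfold dilutions out to one in a million, and spot 10 µl of each on well dried selective plates. A square plate takes six dilutions of six samples, which saves agar. Assuming Pseudomonas, incubate at 28°C, check at 24 hours and count by about 48, using spots with roughly 5 to 50 colonies. Meanwhile, look at the old plates under a dissecting scope and photograph any leaves you still have.

Viability can drift over several days in cold homogenate, and not necessarily equally between samples, so label the new counts as delayed plating and don't pool them with the others. If the hypersusceptible control comes out clearly higher, they're useful supporting evidence, along with the yellowing. If it doesn't, write this run off.

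You only need to redo the infection if you need a fifth run or this one included something new. In that case, plate the full series on the day, and leave weekend plates at room temperature so the colonies stay smaller.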